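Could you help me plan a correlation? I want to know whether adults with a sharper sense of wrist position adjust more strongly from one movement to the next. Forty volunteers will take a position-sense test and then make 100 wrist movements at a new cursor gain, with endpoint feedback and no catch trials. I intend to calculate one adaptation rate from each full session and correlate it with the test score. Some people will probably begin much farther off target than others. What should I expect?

Expect full-session rates to be hard to interpret. When people learn a new gain this way, their rate is lower early than late. They are probably still learning the mapping, although their strategy may change too. The rate is roughly one minus the lag-one autocorrelation of the errors, so a run of shrinking overshoots pulls it down. If position sense is related to starting error, you could find a correlation even when ongoing adaptation is the same in everyone.

Settle the rates before you correlate them.

1. Plot each person's signed errors in order, and check that they level off.

2. Select that person's steady state, which is the step that matters most. Calculate a robust mean and its 95% confidence interval for trials 91 to 100. Repeat for 90 to 100, then 89 to 100, and so on back to trial 1. Keep the window with the narrowest interval.

3. Within it, fit e[t+1] − e[t] = b0 + b1·e[t] by robust regression, where e is signed error. Record −b1 as the rate, along with its uncertainty.

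4. Repeat the fit on all trials and on a late block chosen in advance, such as the last 40. The window gives consistent rates across starting errors in simulation, but its advantage in people has not been established.

5. If the two late estimates disagree, or errors keep drifting, first try collecting more trials. Do not assume that the window copes with fatigue.

6. Shuffle each person's late errors many times, refitting each time. Independent noise gives a rate near one, so a value within the shuffled range is not evidence of correction.

7. Correlate position sense with each of the three sets of rates.

Make the steady-state correlation your main result, and describe the rate as an index. If the association appears only when early trials are included, do not conclude that position sense predicts ongoing adaptation.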